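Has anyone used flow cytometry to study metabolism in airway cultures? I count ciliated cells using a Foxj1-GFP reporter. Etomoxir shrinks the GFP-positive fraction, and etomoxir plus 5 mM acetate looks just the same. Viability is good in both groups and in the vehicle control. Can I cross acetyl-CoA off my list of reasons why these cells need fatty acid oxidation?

Crossing it off could discard a correct explanation. Even pH-adjusted, 5 mM acetate or citrate can block airway differentiation while delivering acetyl-CoA, perhaps through feedback on fatty acid oxidation. Evidence is thin, so run acetate alone through your cytometer before measuring metabolites. If the positive fraction drops, retry with less.

Separately, omit etomoxir and inhibit SLC25A1 or ATP citrate lyase to see whether cutting cytosolic acetyl-CoA reproduces the defect. Ciliation can fall, but labs disagree. Before believing a negative, confirm reduced histone acetylation and try knockdown or BMS-303141.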